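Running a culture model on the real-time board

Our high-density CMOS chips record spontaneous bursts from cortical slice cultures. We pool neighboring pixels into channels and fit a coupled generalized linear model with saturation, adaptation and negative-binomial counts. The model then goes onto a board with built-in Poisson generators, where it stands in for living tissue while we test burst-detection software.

1. Compare the mean count λ inside bursts with the shape r. Variance is 1 + λ/r times the Poisson value, so quiet periods can be nearly Poisson while bursts are several times noisier.
2. For each channel and bin, draw an independent g from Gamma(shape r, scale 1/r) and give the generator the mean gλ. This step matters most, because it exactly restores the noise that appears to stop bursts. A saturated network barely responds to unusually large counts, but a string of empty bins can shut it down. Feeding in λ alone should give bursts that still come often and run too long.
3. Do not refit under a Poisson likelihood to suit the board. The new couplings may be unable to sustain high activity, leaving hardly any bursts.
4. Let the board run on its own spikes, and check durations, sizes, intervals and activation order against the tissue. One-step prediction can look good even when bursting fails.
5. If step 2 is impossible, simulate both samplers and log the differences. The evidence is narrow and supplies no correction factor.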